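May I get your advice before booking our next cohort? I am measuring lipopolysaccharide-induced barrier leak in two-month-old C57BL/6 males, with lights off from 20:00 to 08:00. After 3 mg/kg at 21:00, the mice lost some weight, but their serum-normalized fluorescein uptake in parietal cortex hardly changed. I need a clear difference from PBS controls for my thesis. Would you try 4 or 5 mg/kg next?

I would try neither. With one injection, there may be no workable gap between the weak response you saw and the deaths that can occur around 5 mg/kg. Give 2 mg/kg intraperitoneally at 21:00, repeat it the following night, and start your fluorescein assay 24 hours after that. This usually makes leak consistent while keeping deaths rare. The supporting data are sparse and laboratories do not all agree, so run a handful of mice alongside PBS controls first, watching humane endpoints and confirming both survival and increased uptake.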